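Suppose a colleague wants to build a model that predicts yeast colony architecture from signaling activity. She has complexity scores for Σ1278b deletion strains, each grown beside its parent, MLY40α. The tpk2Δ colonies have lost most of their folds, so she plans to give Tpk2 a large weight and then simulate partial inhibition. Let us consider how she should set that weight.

Each score arises from a deletion acting together with everything the parent already carries. This parent, unlike its partner MLY41a, carries the RIM15 nonsense mutation 1216G>T. You would barely notice it alone, yet it turns the mild effects of losing TPK2 or MGA1 into severe ones. Subtracting the parental score therefore credits the whole interaction to Tpk2. She should rebuild the knockout in a parent with sequence-confirmed intact RIM15 and fit that difference. Mating type needs its own smaller term, since MATα independently makes these colonies a little plainer.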